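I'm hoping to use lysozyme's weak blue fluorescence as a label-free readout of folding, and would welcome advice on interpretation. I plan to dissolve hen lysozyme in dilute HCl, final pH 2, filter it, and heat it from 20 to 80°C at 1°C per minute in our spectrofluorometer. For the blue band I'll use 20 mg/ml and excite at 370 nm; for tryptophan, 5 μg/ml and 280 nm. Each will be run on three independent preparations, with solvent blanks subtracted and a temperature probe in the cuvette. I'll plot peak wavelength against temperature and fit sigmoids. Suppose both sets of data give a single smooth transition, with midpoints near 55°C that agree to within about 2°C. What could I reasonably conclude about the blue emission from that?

The two measurements differ 4,000-fold in concentration, at about 1.4 mM for the blue band and 0.35 μM for tryptophan. The main question is whether aggregation in the concentrated sample could imitate unfolding.

At pH 2, lysozyme carries roughly 17 positive charges, and with little salt the molecules repel one another strongly. It can form fibrils in hot acid, but this typically takes many hours to days. The scan crosses the transition in roughly 15 minutes and spends only 25 minutes above 55°C, while folding equilibrates within seconds or so near the midpoint. Acid hydrolysis should likewise be minor on this timescale. Aggregation fast enough to control the signal would also tend to shift or distort the concentrated sample's transition, so a single smooth curve matching the dilute one argues against it.

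The acid supply is another consideration. A final pH of 2 provides about 10 mM free protons. If unfolding takes up roughly one to three per molecule, the concentrated sample consumes 1 to 4 mM, raising the pH by at most about 0.2 units, and only half that at the midpoint. This might move the midpoint by a degree or so, within the stated agreement.

Ordinary thermal quenching mainly lowers intensity and changes spectra gradually. It is unlikely to create a sigmoidal wavelength shift at the protein's own melting temperature, and a free fluorescent impurity indifferent to the protein would not do so either.

The reasonable conclusion is that the blue emission senses the same global unfolding transition as tryptophan, and that its peak wavelength is a usable label-free folding readout under these conditions. The agreement does not identify the emitter, which could be a modified residue or a bound species, but that does not undermine its use as a reporter. A cooling scan would conveniently confirm reversibility.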